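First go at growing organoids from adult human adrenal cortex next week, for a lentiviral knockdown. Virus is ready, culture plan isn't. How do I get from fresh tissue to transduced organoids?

I'd transduce freshly dissociated cells and then aggregate them, because virus penetrates formed organoids poorly. Let them self-assemble in suspension, since in Matrigel they tend to grow adherently and be lost at passaging. Plan a two-week experiment, or finish by passage three, when expansion falls.

Collect tissue in cold medium, remove fat and medulla, and mince. Digest in 2 mg/mL collagenase I with 0.1 mg/mL DNase I at 37 °C for 30 to 60 minutes. Strain at 100 µm, spin at 300 g and lyse red cells if needed. Check the floating layer before discarding it, since lipid-rich cortical cells can collect there.

Use advanced DMEM/F12 with B27, GlutaMAX, HEPES, antibiotics, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Add, in ng/mL, WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100). Under your approved lentiviral containment, transduce overnight in low-attachment wells, trying MOIs of 2, 5 and 10 with 4 µg/mL polybrene. Include non-targeting and untransduced controls. Wash, seed 5,000 cells per round-bottom low-attachment well and spin briefly. For expansion, seed 30,000 per well in low-attachment 24-well plates. Change half the medium every two to three days.

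Check any reporter at day four. At days seven to ten, measure knockdown, SF-1 staining and cortisol after 24 hours with 10 nM ACTH. Avoid puromycin if possible, as dying cells disrupt aggregation.

If viability is poor, let cells recover on collagen for two days and transduce there before aggregating. Test the virus on H295R this week if you have them.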